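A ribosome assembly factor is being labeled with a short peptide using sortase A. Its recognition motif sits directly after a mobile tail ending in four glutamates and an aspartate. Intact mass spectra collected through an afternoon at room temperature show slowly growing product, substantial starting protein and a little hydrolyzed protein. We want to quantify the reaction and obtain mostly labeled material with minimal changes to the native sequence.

Each protein molecule is detected mainly as substrate, product or hydrolyzed material. Call their deconvoluted areas S, P and H, each including its solvent adducts. Assuming similar ionization, conversion is P / (S + P + H).

For S to become P, the motif must be reachable and must then settle into the enzyme's pocket. Disorder provides only the first condition. Adjacent acidic residues may hinder the second, although that explanation is unproven and the evidence is narrow. Persistent S therefore suggests moving the motif away from the cluster.

The smallest possible move is one inserted glycine, with the customary glycine after the motif retained. Expect mostly product in around four hours with abundant partner. A ten-residue glycine-serine spacer sacrifices more native character for completion in roughly half an hour.

Because rate also depends on temperature and partner supply, measure the revised construct at room temperature with the intended peptide concentration, every 30 minutes for four hours. Stop where conversion flattens. Mass cannot establish native behavior, so finish with a spectroscopic or functional comparison against unmodified protein.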